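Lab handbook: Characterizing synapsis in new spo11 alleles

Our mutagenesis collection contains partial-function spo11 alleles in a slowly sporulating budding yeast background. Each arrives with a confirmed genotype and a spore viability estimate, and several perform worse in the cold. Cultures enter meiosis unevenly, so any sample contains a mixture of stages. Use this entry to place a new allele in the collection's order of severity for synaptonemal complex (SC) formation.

1. **Make an isogenic homozygous diploid with wild-type NDT80 and no other prophase block.** This choice matters most. Prolonged ndt80 arrest can give a mutant that rarely synapses some SC in almost all nuclei, probably through continued breakage. Other alleles gain little, so arresting everything equally can still scramble the order. An arrested wild type will not reveal the problem, because its recombination hardly shifts.

2. **Use one temperature throughout.** Cooling can cut crossing over roughly tenfold in a sensitive allele.

3. **Run a pilot for every strain, and harvest where Red1-positive nuclei and SC peak.** Timing varies, so center the pilot near 15 hours at 31.5°C, 24 hours at 22°C, or 30 hours at 18°C.

4. **Stain spreads for Red1 and Zip1, and select at least 100 nuclei by Red1.** It builds through prophase and vanishes by the first division, which matches stages without granting extra time. When positives are rare, examine more spreads.

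5. **Grade the Zip1 pattern.** Zero or one line means no SC, because a polycomplex can look linear. Two or more lines mean partial SC, and lines across the whole nucleus mean full SC.

6. **Record (partial + full) / Red1-positive nuclei and full / (partial + full).** These distinguish starting synapsis from finishing it.

7. **Score the flanking time points.** A trustworthy order survives a small change in harvest time.

8. **Compare with crossing over in unarrested cells at that temperature.** The two should roughly agree. Use a physical assay or spo13 dyads, since fully viable tetrads can overstate a severe mutant's crossovers about twofold.

Reserve arrest for the separate question of whether an allele can synapse given longer, and include NDT80 partners. The evidence for rescue comes from long, cold arrest in one slow background, and the additional breaks are inferred.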